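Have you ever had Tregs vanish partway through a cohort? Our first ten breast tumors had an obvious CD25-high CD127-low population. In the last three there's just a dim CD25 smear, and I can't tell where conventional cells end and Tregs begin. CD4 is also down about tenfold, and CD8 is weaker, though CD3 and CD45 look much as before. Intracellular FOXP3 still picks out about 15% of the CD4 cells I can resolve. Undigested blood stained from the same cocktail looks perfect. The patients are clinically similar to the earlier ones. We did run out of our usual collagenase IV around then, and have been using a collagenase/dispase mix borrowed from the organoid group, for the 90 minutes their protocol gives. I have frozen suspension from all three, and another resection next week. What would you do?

The dispase is almost certainly responsible. It cleaves CD4, CD8 and CD25, and your normal blood staining and preserved FOXP3 suggest the Tregs are still there.

For next week, get collagenase IV and use your original protocol, typically 1 mg/mL with DNase I for 30 to 45 minutes at 37°C. To confirm beforehand, treat PBMCs with each enzyme, alongside an untreated control, and stain.

Thaw one vial and rest it overnight in complete medium, which often restores cleaved markers, though culture can shift CD25 and subset proportions. If recovery is poor, use fixed FOXP3 staining for counts, gating CD4 cautiously, since stripped CD8 cells can contaminate a CD8-negative gate. Flag all three samples, and keep their surface Treg percentages out of the pooled analysis.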